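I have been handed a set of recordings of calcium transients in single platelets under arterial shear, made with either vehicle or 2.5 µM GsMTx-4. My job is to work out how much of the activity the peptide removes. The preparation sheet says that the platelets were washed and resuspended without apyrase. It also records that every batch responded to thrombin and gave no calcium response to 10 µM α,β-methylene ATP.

Platelet signals lost to 2.5 µM GsMTx-4 can include a P2X1 contribution, because that dose reduces P2X1 calcium responses by about 40%. Where the channel works, as in whole blood, I would need 1 µM NF449 in both groups. These platelets had no apyrase, though, and their failure to respond to α,β-methylene ATP confirms that P2X1 is desensitised. NF449 would have nothing left to block. I will compare peptide with vehicle directly, calculate 100 × (1 − treated/vehicle) for each batch, and report the GsMTx-4-sensitive activity.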